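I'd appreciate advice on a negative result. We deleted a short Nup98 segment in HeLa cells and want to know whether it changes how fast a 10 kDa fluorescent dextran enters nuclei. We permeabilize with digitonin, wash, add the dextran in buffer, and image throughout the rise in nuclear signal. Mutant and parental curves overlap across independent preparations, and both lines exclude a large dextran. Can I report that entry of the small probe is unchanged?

A normal transport result can mislead when cargo depends on a reusable carrier. Spare carrier may then sustain delivery despite faulty recycling, and you would need to reduce its abundance and retest before dismissing the mutation. Your probe, however, is a small dextran that crosses nuclear pores by passive diffusion. There is no carrier to be in excess or to become trapped, so the ordinary kinetic comparison answers your question.

Go ahead with the analysis. Divide each nuclear intensity by the surrounding bath intensity, and fit the rise with a single exponential, checking that it describes the data. Exclude nuclei that admit the large dextran, since their envelopes may be damaged. Check that nuclear sizes are comparable, because size influences filling time. Then compare rate constants using independent preparations as your replicates, and give the mutant-to-parent ratio with its confidence interval.

If that interval excludes a change you would care about, report that the deletion has no detectable effect on passive entry of this probe. Keep the statement to that size and route of transport.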